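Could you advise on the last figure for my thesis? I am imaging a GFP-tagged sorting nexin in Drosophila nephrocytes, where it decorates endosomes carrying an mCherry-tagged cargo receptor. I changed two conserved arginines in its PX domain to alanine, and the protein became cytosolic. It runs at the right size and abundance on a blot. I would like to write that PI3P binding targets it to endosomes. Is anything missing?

Yes, because either arginine might support a protein contact. In the TKS5 PX domain, R42A removes detectable lipid binding yet mostly spares MT1-MMP association and endosomal recruitment. R93A mostly spares lipid binding but eliminates both of those, so the double mutant exaggerates the lipid's role.

Make your substitutions separately. Test each for lipid binding and for co-immunoprecipitation with candidate partners, including your cargo receptor, using both full-length protein and the isolated domain. Then measure endosomal intensity at matched expression. Credit lipids only with the loss caused by a mutant that loses lipid binding while keeping its partners.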